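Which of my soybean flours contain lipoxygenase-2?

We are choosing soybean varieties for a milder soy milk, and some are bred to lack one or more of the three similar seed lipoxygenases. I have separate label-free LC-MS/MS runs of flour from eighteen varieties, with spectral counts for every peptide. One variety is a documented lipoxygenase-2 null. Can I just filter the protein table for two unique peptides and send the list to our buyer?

That filter could mislabel the flours you want. Samples lacking one member of a protein family can still yield several of its unique peptides, even at a 1% false discovery rate. Insisting on zero peptides could leave you with no negatives at all. Background differs between labs, so look at your documented null first.

Keep the peptides that match only lipoxygenase-2. The residues they cover in at least one flour are your scorable region. For each flour, calculate the percentage of that region covered, and plot it against the mean count of those same peptides. Don't use the exported coverage, which usually includes shared peptides.

Put your cutoffs in the gap between groups. Nearly complete coverage with strong signal throughout means present, while patchy coverage with trace counts means probably absent. Leave anything else unresolved, and report abundance if there is no gap.

Check that an abundant relative stays steady wherever it is expected, so a poor run doesn't pass for a null. This test has no established error rate, so genotype a few varieties before ordering.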